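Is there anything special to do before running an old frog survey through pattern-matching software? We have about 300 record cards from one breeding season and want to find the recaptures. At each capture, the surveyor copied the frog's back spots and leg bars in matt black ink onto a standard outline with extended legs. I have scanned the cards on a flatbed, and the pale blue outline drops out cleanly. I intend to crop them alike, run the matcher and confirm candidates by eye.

Your plan is fine. Frog matching needs extra care when the inputs are photographs of the animals. Skin shines, bumps and muscles cast shadows that pass for pigment, and the legs fold or move between captures. That is when it pays to photograph frogs underwater while a helper holds their ankles.

Your inputs are flat ink drawings on one outline. They have no skin relief or gloss, and the legs always lie in the same position, so there is nothing of that kind to correct.

Crop away any writing, keep the whole body and legs, orient the scans alike and run the software. Then do the ordinary performance check. Take recaptures you can verify independently and query each against a full-sized collection containing just one true match. Divide the number of true matches ranked worse than 1, 10 and 20 by the number of pairs queried. Those three miss rates tell you how far down the list to look, and whether the drawings are faithful enough for the job.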